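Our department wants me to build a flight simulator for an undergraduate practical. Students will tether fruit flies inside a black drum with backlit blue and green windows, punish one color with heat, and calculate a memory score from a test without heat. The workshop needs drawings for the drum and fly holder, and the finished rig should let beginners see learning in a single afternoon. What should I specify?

Above all, I need windows that sit above the fly and can slide vertically. With windows at or below eye level, the class could watch flies avoid the heat and then calculate memory scores close to zero. Color memory on black is best about 20° up, possibly because that part of the eye attracts more attention in training. A demonstration of spontaneous discrimination would not uncover a bad layout.

I will draw windows subtending 40° horizontally and 20° vertically, centered at +20°. That line of sight meets the wall at the drum's radius times tan 20°, about 18 mm above the eye for a 50 mm radius. Tipping a head back 20° impairs memory, so students also need a jig that holds the clamp in its rig orientation while they level the head under an eyepiece scale.

Before term, I will interleave our teaching stock at 0° and +20°, compare unheated preferences, and recheck the winner on fresh flies. In case neither works, I am ordering the drum with stops every 10° from −20° to +30°, initially set at +20°.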